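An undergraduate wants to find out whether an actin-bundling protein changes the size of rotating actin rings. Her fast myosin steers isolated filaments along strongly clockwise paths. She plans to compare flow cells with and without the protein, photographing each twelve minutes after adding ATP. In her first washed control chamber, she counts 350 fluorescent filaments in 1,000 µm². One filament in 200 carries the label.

Gliding filaments must curve out of perfusion-aligned streams before they can form rings, and crowding seems to make that escape harder.

**1. Is her control likely to supply rings to measure?**

It probably will not. Its density is 350/(1,000 × 0.005), or 70 filaments/µm². Despite frequent collisions, she should expect mostly streams, with occasional rings after half an hour or so. She would lack control diameters and might wrongly conclude that rings require the bundler.

**2. Should she simply photograph later?**

No, because her field might still contain only streams. She should reduce loading to about 15 filaments/µm², close to where collective motion starts. That means about 75 fluorescent filaments per field. After binding without ATP, washing and adding ATP, she can expect mature rings in roughly ten minutes.

**3. How can she make the size comparison fair?**

She should match measured densities in both groups, film for 15–20 minutes and measure rings that remain after ten. The target has limited support beyond one motor, and bundling may shift it, so she should first confirm that both conditions give rings.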